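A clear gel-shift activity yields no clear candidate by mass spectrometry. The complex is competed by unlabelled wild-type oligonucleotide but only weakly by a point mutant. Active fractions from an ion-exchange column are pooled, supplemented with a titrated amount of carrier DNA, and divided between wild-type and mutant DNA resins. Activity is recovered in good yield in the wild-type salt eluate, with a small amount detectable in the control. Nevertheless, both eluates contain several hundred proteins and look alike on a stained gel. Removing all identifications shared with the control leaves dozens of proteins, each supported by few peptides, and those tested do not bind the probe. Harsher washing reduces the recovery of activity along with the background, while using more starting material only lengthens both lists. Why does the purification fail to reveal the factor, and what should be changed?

The factor has most likely been identified and then discarded by the subtraction. The mutant eluate contains some activity, so the factor is present in both samples. Removing shared identifications eliminates it, leaving mainly scarce proteins detected in one run by chance. Abundant nonspecific binders dominate both gels, and neither harsher washing nor more input improves the contrast.

Reanalyse the existing data by peptide intensity, retaining shared proteins. Background should cluster near a ratio of one. Measure activity in both eluates by serial dilution in the gel shift, since the factor's enrichment should roughly match that ratio.

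Next time, bind twice in opposite orders. Put the mutant-resin supernatant on fresh wild-type resin and the wild-type supernatant on fresh mutant resin, then compare these second eluates. The first round removes sticky proteins from both halves and the factor from the control. Check by gel shift that only the wild-type resin substantially depletes activity. If both do, use a more disruptive mutant that no longer competes. Run at least three replicate pairs using label-free quantification or isotope labelling with a label swap.

If background still obscures the factor, dilute the wild-type eluate to binding salt, add fresh carrier and repeat the affinity step. UV crosslinking to the probe gives an approximate size to narrow the list.

Confirm candidates by supershift or immunodepletion as well as recombinant binding, singly and together, because one subunit may not bind alone.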